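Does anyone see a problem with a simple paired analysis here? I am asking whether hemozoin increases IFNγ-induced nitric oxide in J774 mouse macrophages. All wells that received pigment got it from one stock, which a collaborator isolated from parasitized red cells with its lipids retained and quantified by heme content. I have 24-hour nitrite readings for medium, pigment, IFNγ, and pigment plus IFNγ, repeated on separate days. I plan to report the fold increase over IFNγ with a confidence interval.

Your analysis is appropriate. The thing to establish with any hemozoin experiment is where the material came from, because trouble arises when synthetic β-hematin stands in for the parasite's product. Loosely controlled synthesis yields clustered nanocrystals, which can roughly triple the IFNγ response in a mouse line when the same mass of parasite-sized synthetic crystals would double it. Anyone using a substitute has to control and measure its size. They also need a natural comparator, since limited evidence suggests that real pigment can be more active than acid-precipitated material.

Your stock was made by parasites and still has its lipids. No laboratory precipitation determined its crystal size, and there is no substitute whose bias needs measuring. You can proceed as planned.

1. Read nitrite concentrations from each day's standard curve after subtracting the blank.
2. Average replicate wells, so that each day contributes one value per treatment.
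3. Check that IFNγ raised nitrite comfortably above the quantification limit, since a tiny denominator makes ratios unstable. Show the medium and pigment-only results too.
4. For each day, calculate R as nitrite with pigment plus IFNγ divided by nitrite with IFNγ alone.
5. Take the natural logarithm of each R. Calculate the mean and its interval as mean ± t × s/√n, where s is the standard deviation of the logarithms, n is the number of days, and t is the 95% two-sided critical value with n − 1 degrees of freedom.
6. Exponentiate the mean and both limits. An interval entirely above one supports enhancement.

State the heme dose, the parasite species and the isolation procedure in your methods. Your interval describes day-to-day variation for this stock in J774 cells, and human cells may respond differently. Within that scope, report the fold increase as measured.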